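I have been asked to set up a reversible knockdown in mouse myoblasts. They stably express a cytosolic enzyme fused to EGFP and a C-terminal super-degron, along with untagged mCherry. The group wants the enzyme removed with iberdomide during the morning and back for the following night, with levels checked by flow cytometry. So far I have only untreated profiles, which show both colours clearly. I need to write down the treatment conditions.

Most people would reach for 1 μM and rinse well, since mouse cereblon recruits substrates poorly. But after 0.1–1 μM, tagged EGFP climbs at 3 h after washout and sinks again by 6 h, even with a second wash. That would spoil our night of restored enzyme. About 10 nM depletes nearly as fast and allows roughly 70% back within 3 h, a level still there the next day.

So dose is my main decision. I will treat for 6 h at 1, 3, 10 and 30 nM, then rinse every dose into drug-free medium. Vehicle wells get identical rinses, and some treated wells stay in drug. I will sample before dosing and at 0, 3, 6 and 24 h after washout. From geometric means in mCherry-positive cells, I will calculate (EGFP − background)/mCherry and divide by the vehicle value.

I will keep the lowest dose that removes enough enzyme and whose later readings stay near or above the 3 h reading. My expectations come from tagged EGFP in other mouse lines, so this pilot must also confirm that our fusion degrades.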